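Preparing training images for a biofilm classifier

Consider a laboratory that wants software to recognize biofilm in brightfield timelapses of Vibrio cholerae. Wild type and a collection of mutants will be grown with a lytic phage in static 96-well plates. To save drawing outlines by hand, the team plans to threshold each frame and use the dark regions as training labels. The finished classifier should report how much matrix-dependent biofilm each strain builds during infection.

A classifier learns the definition of biofilm contained in its labels, so the labels need a biological control. In the presence of at least one lytic phage, some biofilm-defective V. cholerae mutants form aggregates that wild type does not. They occur in cells unable to make the matrix polysaccharide VPS and in norspermidine-signaling mutants with intact matrix genes. Any aggregate that passes the threshold would become a training example of biofilm, although such objects need no VPS.

The central step is to grow a VPS-null strain, such as ∆vpsL, with phage and let it define what must not be labeled. The effect is known at a very low starting dose at 25 °C, and the same control shows what happens with another phage or dose.

Begin by recording a few wells of infected null and wild type for the full duration. Normalize local contrast, threshold, and score the frames with and without a cap on the area of connected objects. Inspect the masks as well as the totals. If the uncapped null is close to zero relative to wild type, the labels need no cap.

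If the null gives an appreciable score, choose a cutoff between its aggregates and wild-type biofilms, and remove larger objects from the biofilm labels in every well. A cap of 0.026 mm² serves one particular setup, and each laboratory must find its own. Where no cutoff removes the aggregates and retains the biofilms, base the annotations on matrix labeling.

Include infected null frames in training as negative examples, and reserve whole wells of both controls for testing. Then confirm the strain ranking by a method independent of segmentation. A matrix-gene luciferase reporter is suitable, bearing in mind that it follows promoter activity instead of deposited matrix.

Accept the classifier for scoring mutants only when it reads the reserved null wells near zero and still detects wild-type biofilm.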